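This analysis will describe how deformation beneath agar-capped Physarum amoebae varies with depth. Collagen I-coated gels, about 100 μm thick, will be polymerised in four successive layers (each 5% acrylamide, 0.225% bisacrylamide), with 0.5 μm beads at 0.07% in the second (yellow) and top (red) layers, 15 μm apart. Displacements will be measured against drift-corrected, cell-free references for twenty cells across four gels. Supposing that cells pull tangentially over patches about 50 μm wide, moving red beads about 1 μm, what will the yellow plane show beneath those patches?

In a continuous elastic gel, surface displacement fades over a depth comparable to the size of the loaded patch. Slip between layers would break that continuity, but it would require interfaces too weak to carry shear strains of only a few percent. Each new acrylamide solution soaks into the layer below and polymerises through it, interlocking the networks. The layers also share one recipe, and the beads are too dilute to stiffen them, so we will treat the gel as one solid.

The yellow plane lies 15 μm down, a little over half the 25 μm patch radius. For a nearly incompressible gel, tangential displacement there is roughly half the surface value. The glass beneath and opposing pulls elsewhere under the cell will reduce it somewhat further.

Beneath each patch, the yellow beads should therefore move in the same direction and at the same time as the red beads, by roughly 0.3 to 0.5 μm, in a smoother and somewhat broader pattern.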